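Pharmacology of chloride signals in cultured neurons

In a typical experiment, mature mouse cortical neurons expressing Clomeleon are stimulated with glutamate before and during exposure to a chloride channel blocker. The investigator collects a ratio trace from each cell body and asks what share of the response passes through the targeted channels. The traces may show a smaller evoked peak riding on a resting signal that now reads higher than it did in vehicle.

The higher resting signal should be tested before it is assigned to acid quenching of YFP. Blockers can depolarize neurons, and at room temperature passive chloride approaches [Cl]out × 10^(Vm/59), where Vm is membrane potential in millivolts. A 10 mV depolarization raises this target by roughly 50%, so closing one pathway can coincide with greater entry through others.

Two controls carry most of the weight. First, apply the blocker alone in tetrodotoxin until the ratio settles, then repeat in a gluconate solution containing about 8 mM chloride. Disappearance of the rise supports influx, and persistence suggests a pH or optical effect. A pH indicator guards against changes caused by the substitution itself. Second, measure voltage in current clamp with blocker, agonist and their combination. Report the resting shift as its own result, and measure peaks from the new plateau.

This explanation rests on limited evidence and is best checked by applying the drug under voltage clamp. It does not apply to immature or chloride-loaded neurons whose chloride reversal potential remains above Vm.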